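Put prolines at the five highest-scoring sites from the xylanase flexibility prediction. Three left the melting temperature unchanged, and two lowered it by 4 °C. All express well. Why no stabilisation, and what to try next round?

Most likely, the sites were flexible but unsuitable for proline. It stabilises only where the backbone already fits it, and often by just 1 to 2 °C, so five misses is unsurprising. The neutral sites may remain mobile in the folded protein or lie outside the region that starts unfolding. The two losses probably reflect strain, a lost hydrogen bond or lost side-chain contacts.

For the next round:

1. Inspect the five sites in a crystal structure or AlphaFold model. Bad angles or lost contacts would explain the losses, while floppy, contact-free sites would explain the neutral results.
2. Choose new proline sites with phi around −60°, compatible psi and no backbone NH hydrogen bond, favouring the second position of beta turns and the first residue of helices. Avoid glycines, conserved residues and the substrate cleft.
3. Add consensus substitutions from a family alignment, which are often a better bet. Filter with FoldX or Rosetta and test 10 to 20 singles.
4. If it is a GH11 xylanase, try a disulfide anchoring the N-terminal region, a well-established route. For GH10, consider contacts between the termini.

Measure melting temperatures in triplicate beside wild type, along with activity remaining after heating, since half-life can improve without a melting shift. Combine the winners, and if none emerge, try a few PROSS designs.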